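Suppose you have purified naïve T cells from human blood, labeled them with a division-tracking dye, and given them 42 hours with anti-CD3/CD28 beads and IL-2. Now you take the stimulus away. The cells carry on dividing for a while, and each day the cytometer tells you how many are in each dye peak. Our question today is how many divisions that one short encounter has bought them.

The cells make their own IL-2, in amounts that depend on donor and density, so you will want to block it. But if that is all you do, they die, and too few remain when division levels off.

So block IL-2 and add it too. Wash twice, count a baseline, and replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab against CD25, and 31.6 U/mL IL-2. Yes, that is roughly triple what the antibodies can neutralize. Yet with CD25 blocked, it keeps cells alive without extending division. Perhaps the receptor's beta and gamma chains signal just enough for survival, though that is unproven.

Count live cells daily for four days. Divide the absolute count in generation i by 2^i to get its cohort number, and average the generations using those numbers as weights. The highest daily mean is your answer.

These doses come from one laboratory, so run antibodies-only wells alongside. You should see more surviving cohorts with IL-2, and matching means wherever both are measurable. If the mean rises, use less IL-2.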